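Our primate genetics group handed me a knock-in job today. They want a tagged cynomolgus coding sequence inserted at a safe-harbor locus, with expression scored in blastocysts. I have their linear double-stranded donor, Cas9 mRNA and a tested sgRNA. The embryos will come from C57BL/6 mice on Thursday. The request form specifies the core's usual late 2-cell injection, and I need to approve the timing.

I will keep the late 2-cell injection, 45–48 hours after hCG. The word "cynomolgus" made me pause, because in embryos of that species knock-in tends to drop once cleavage begins, and I would inject zygotes. But that concern depends on the species of the embryo doing the repair. Here only the inserted sequence comes from a monkey. These are mouse embryos, with a long G2 phase and open chromatin at two cells, so I can expect roughly double the zygote rate. I am approving the form as written.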